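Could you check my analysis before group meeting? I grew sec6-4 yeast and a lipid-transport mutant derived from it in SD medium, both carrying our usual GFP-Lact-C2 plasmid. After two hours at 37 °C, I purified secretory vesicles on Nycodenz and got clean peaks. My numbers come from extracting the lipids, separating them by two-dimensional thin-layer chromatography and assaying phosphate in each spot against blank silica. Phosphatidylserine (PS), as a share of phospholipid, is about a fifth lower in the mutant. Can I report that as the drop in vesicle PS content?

Yeast secretory vesicles give a Lact-C2 fluorescence signal even when they contain no PS, and after growth in synthetic medium it may be more than half the parent's reading. When fluorescence is the readout, you therefore subtract the signal of cho1Δ vesicles from the same medium before comparing strains.

Your numbers, however, come from phosphate in separated lipid spots. The probe contributes nothing to that measurement, and you have already blanked against silica. The direct comparison is right, so go ahead as planned.

1. For each preparation, divide the phosphate in the PS spot by the sum over all phospholipid spots.
2. Divide the mutant's share by that of the parent grown alongside it.
3. Report the mean ratio across independent preparations with its confidence interval.

If that interval supports a difference, say that PS makes up about a fifth less of the vesicle phospholipid in the mutant. Call it total PS, since extraction pools both leaflets and cannot tell you how much faced the cytosol.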